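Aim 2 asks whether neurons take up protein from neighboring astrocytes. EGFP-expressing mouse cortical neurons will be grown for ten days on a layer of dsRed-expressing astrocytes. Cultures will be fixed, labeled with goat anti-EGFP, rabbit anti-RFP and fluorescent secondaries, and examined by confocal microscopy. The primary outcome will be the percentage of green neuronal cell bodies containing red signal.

Before scoring uptake, we will grow EGFP neurons without any dsRed source, apply the complete antibody set and image them at the co-culture settings. One pairing of goat anti-EGFP with rabbit anti-RFP makes EGFP-only cells double-positive, which would mimic uptake. It leaves dsRed cells purely red, so clean astrocytes cannot validate the stain. Should the control neurons turn red, we will change the antibody combination, confirm that the false signal has disappeared, and stain fresh co-cultures. Uptake will be scored only with a set that leaves those neurons free of red and detects dsRed-only astrocytes cleanly.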